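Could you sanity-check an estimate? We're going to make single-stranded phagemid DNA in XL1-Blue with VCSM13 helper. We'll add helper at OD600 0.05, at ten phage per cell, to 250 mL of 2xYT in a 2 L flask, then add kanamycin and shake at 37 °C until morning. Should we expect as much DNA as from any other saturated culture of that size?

Your estimate counts the cells present at harvest, although only a small founding population receives the treatment. That works if productivity passes undiminished down the generations. If it tails off, a culture can reach full density while making only a fraction of what you budgeted for.

Your founders are the cells present at 0.05, about a twelfth of the number available at 0.6, so the estimate could be too high. In a related system, DH12S with M13KO7, yield can scale with the cells initially infected. Such early infection can give several-fold less DNA, surplus helper doesn't compensate, and dilution after infection can be ruinous. Declining secretion in daughter cells is only a proposed reason. Results elsewhere are inconsistent, and phage display strains are routinely diluted successfully, so I can't give you a figure for XL1-Blue.

Settle it before the big flask. Infect small cultures at 0.05 and 0.6 with the same phage-to-cell ratio, and dilute part of the denser one tenfold after two hours. Next day, run SDS- and proteinase K-treated particles from 1 mL of each on 0.7% agarose. Equal bands would support your plan. If the undiluted 0.6 culture is strongest, infect at that density in your final volume.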